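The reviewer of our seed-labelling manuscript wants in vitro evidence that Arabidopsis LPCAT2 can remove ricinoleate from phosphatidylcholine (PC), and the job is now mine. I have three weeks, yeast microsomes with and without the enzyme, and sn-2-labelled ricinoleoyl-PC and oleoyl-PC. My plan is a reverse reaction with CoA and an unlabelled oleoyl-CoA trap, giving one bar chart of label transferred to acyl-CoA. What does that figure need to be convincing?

First I need to think about where the label will finish. Oleate will mostly be in acyl-CoA, with the aqueous phase and protein. But in this yeast system almost all released ricinoleate appears as free acid, despite the trap, and goes into the chloroform. My chart would show the reviewer that LPCAT2 hardly touches the group it actually prefers.

Each bar therefore has to be acyl-CoA plus free acid. After extracting with acetic acid and chloroform/methanol, I'll separate the chloroform phase by TLC and count each free acid. I'll wash the aqueous phase and protein with chloroform, then saponify, acidify, extract, separate and count those fatty acids too. Empty-vector microsomes get the same treatment, so I can subtract background release.

In the response I can offer cleavage of ricinoleoyl-CoA by yeast thioesterases as the probable source of the free acid, while allowing that a phospholipase might contribute. The total holds either way. I'll draw stacked bars showing both products and label the axis "acyl groups released from PC".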